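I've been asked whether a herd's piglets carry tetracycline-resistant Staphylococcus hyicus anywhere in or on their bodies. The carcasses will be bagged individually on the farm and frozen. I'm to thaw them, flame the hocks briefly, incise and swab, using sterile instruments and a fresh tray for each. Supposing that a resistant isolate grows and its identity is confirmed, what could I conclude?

I'd be reaching an interior site through a barely treated exterior, so survivors outside could end up in the sample. With thawed piglets that happens often, probably because hair and folds escape the heat, and it can make a skin resident look like a cause of arthritis.

For that to mislead me, though, my conclusion would have to depend on where in the animal the organism lived. This question covers the whole body. An isolate dragged in from the skin answers it as well as one from the synovium, and separate bags and instruments tie it to that piglet.

I'll flame and swab as written. A confirmed isolate would let me report that resistant S. hyicus is present in this herd's piglets, with no claim about joint infection.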